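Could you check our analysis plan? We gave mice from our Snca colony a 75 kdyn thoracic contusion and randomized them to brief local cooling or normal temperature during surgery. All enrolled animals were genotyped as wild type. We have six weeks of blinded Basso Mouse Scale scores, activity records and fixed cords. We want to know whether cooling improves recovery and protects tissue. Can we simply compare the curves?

Compare the curves as planned, using a repeated-measures model with treatment, time and their interaction, and assess protection with axon and neuron counts. Scores can mislead when dopamine signalling is altered, as in constitutive Snca knockouts, which may step poorly despite better axon sparing. That situation calls for scoring before and 15 minutes after a D1/D5 agonist. Your mice are all wild type, however, so neither arm carries that inherited weakness, whichever colony supplied them. You need no drug challenge, and can read higher scores as better locomotor recovery.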